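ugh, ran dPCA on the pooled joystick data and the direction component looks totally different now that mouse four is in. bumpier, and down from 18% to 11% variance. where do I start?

Start with mouse four's trial counts per direction. My best bet is that its condition averages are noisy, because a few sparse conditions would both make the component bumpy and add to the total variance, shrinking direction's share. Next likeliest are a few high-rate or unstable units dominating the fit, then an alignment or labeling mismatch, and finally a real difference in the animal.

The quickest way to separate these is to rerun the original three with today's code, confirm that you get 18% back, and then fit mouse four alone. Also plot its direction averages separately for odd and even trials. Bumps that differ between halves are noise, while bumps that repeat point to something systematic.

If it's noise, apply the same minimum trial count to every mouse, say 10 to 15 per condition, and choose the regularization again by cross-validation. Then sort units by their weight on the pooled direction component. If a handful from mouse four dominate, check their rasters for drift or artifacts. Exclude bad units by a common rule, and soft-normalize the rest, for example by dividing by firing rate range plus 5 spikes/s.

If the bumps repeat across many units, compare bin width, smoothing, rate units, alignment event and direction codes between mice. Overlay the joystick traces too, since they expose flipped axes, timing offsets and corrective movements at a glance. Slower or more variable movements call for aligning to movement onset and, if needed, warping time to a common duration.

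Before changing much, add up the variance across all the direction components. Their order and shape can shift between fits, so the missing seven points may partly be sitting in the second one.

If everything checks out, keep mouse four and show per-mouse fits beside the pooled result, subsampling to equal unit counts. Leaving out each mouse in turn will also tell you whether the original 18% depended on one unusually well-tuned animal.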